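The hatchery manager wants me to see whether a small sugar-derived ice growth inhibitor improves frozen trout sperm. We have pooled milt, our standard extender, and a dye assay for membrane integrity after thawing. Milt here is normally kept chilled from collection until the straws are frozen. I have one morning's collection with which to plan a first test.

Most people would stir it into cold extender and freeze. With β-PMP-Glc in red cells, though, that shortcut gives worse survival than omitting the additive, while 5–10 minutes at room temperature makes it protective. Halving its dose can backfire as well. This is thin guidance for sperm, which may suffer from warming. I will split the milt among chilled and room-temperature holds of 0, 5, 10 and 30 minutes, each with several doses and an additive-free control, and choose by integrity after thawing.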